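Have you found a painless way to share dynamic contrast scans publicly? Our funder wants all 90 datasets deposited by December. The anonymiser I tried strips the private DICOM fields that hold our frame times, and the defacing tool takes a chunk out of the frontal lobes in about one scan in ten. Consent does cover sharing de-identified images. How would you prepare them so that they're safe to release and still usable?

The least painful route is to release NIfTI files in a BIDS-style layout, with the timing saved separately, so you never need to share DICOM headers. Confirm first that your repository accepts this and that your consent fits its licence.

Convert copies of the original DICOMs with dcm2niix, using -ba y to anonymise the JSON sidecars. Read the private timing fields with pydicom and save them as seconds from the first frame. Include flip angles, TR, TE, contrast agent, dose, injection time and haematocrit, plus the T1 mapping data and your input functions. Assign new random IDs and check filenames, sidecars and NIfTI description fields for names and dates. If DICOM is compulsory, use a configurable anonymiser such as RSNA CTP to retain just the private timing tags and their creator tags.

The frontal damage usually comes from poor registration to the defacing template. Try FreeSurfer's mideface on the scans that failed, then use it throughout if it works. As a safeguard, make a brain mask with SynthStrip, dilate it by about 5 mm, and flag any scan where the removal mask overlaps it. Deface the structural image, then transform that mask onto the dynamics and T1 mapping images, allowing for motion. Moving only the mask leaves your signal values untouched.

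For stubborn cases, release generously skull-stripped images, keeping the sagittal sinus and any arteries used for the input function. Controlled access is the better choice if your data protection officer thinks the remaining risk is too high, as it can be with rare diagnoses.

Pilot everything on five datasets, including a couple of earlier failures, and have a colleague reproduce your leakage values from the release files alone. Then run all 90 and inspect a surface rendering and brain overlay for each, which should take about a day. Aim to upload by early November to leave time for repository queries.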